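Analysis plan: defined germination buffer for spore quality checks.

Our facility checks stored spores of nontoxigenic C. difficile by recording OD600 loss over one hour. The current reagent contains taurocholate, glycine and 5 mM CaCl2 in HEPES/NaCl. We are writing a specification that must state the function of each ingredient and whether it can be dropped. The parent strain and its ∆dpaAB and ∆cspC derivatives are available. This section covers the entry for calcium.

The primary comparison will be 5 mM CaCl2 against no added calcium, using reagents that have never received chelator or resin treatment. Germination appears to need low-micromolar calcium, whereas calcium as the sole co-germinant is half-maximal at roughly 2–5 mM. A depleted blank would lose both functions and could lead us to specify an unnecessary supplement. Chelex might cause the same problem as EGTA, although this is untested.

1. We will use ∆dpaAB spores, because the parent releases enough calcium to stimulate neighboring spores.
2. Both arms will receive 0.2% taurocholate and 50 mM glycine. The response will be 100 × (1 − final OD600/initial OD600), less the corresponding value for ∆cspC spores, which accounts for settling.
3. We will allow for small responses. Dipicolinate-free spores need about fourfold more glycine and lose only about a third of their OD at full germination, so a 10–15% fall is plausible here. Wells with 1% taurocholate and 10 mM glycine will provide a stronger stimulus, and pro-SleC cleavage will confirm weak responses.
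4. Separate unsupplemented wells will receive 0, 2, 4, 6, 8, 10, 25 or 50 µM EGTA. We will select the lowest dose that largely blocks germination. We anticipate about 5 µM, but that guide comes from one strain background at pH 7.5, so any change of strain or buffer will require a new titration.
5. At the selected dose, we will compare no addition, EGTA, equimolar CaCl2, and EGTA plus CaCl2. Inhibition, at least partial rescue, and no stimulation by calcium alone will together support a trace requirement. Stimulation by calcium alone will mean that this dose cannot distinguish the functions.

If the unsupplemented arm germinates, the specification will list calcium as an optional co-germinant. It will not describe germination as calcium-independent. Any cofactor role will be marked as inferred, since no target is identified and EGTA also binds other metals.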